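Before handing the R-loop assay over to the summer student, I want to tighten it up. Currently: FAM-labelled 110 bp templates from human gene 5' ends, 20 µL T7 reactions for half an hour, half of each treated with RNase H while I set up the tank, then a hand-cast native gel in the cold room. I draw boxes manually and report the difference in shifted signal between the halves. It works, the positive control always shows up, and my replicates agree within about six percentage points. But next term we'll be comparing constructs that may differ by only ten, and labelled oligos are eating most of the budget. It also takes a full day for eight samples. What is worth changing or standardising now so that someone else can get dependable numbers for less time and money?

I'd first standardise the RNase H step and the quantification, then switch to one universal FAM primer. With your present scatter, a ten-point difference is detectable, but only with replication.

- Stop transcription at exactly 30 minutes, for example with a validated heparin dose, since any continued synthesis makes the halves unequal. Check that RNase H still works afterwards, or use a spin column instead.
- Digest for a fixed time, say 20 minutes at 37 °C, alongside a mock-treated half. Human 5' ends often form G-quadruplexes, whose R-loops can partly survive brief, cool digestion, so subtraction may undercount some constructs. Labs differ on this, so check your most G-rich template with a time course and doubled enzyme.
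- Give all templates common ends and amplify them with the same FAM primer. Purify, equalise concentrations and compare against two old constructs, since added flanks can alter yield.
- Use fixed boxes and one background rule on unsaturated scans. Report R-loop bands over total signal in the undigested lane, noting resistance separately. Count resistant bands only if they vanish with ITP plus GMP replacing GTP and run above untranscribed, quadruplex-folded template.
- Halve the reactions to 10 µL, use aliquoted master mixes, and run two batch-cast or precast gels together at fixed voltage and time.
- Include a reference construct on every gel, with an agreed acceptance range.

Plan on about six independent replicates for close comparisons if six points is your standard deviation, or three to four if it's the full range. Run compared constructs side by side.

For the handover, have the student measure one strong and one weak construct blind on three days. That gives you their real precision before it matters.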